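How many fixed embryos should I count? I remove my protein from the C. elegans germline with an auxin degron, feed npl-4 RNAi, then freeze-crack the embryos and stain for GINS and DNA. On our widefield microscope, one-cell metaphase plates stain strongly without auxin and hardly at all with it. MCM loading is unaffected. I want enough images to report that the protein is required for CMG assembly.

No number of metaphase plates will establish that. Removing a helicase activator can also strip CMG from mitotic chromosomes, and using a degron and antibodies leaves that ambiguity intact. Inactive CMG might be less stable, but that explanation is unproven.

Drop the npl-4 RNAi and collect younger embryos, just after meiosis II. Replication starts while their chromosomes are still condensed, and unwinding opens them up. Either defect keeps them compact for longer, so any bound GINS stands out.

Because a fixed image cannot time this, first film a histone reporter from the end of meiosis II, following the female pronucleus next to the polar body. Then fix within the delay, before pronuclear migration, or simply film tagged GINS too. Compare chromosomal with nucleoplasmic signal, calibrating against untreated, cdc-45 RNAi (assembly-defective) and mcm-10 deletion (activation-delayed) embryos.

Delayed chromosomes lacking GINS support your claim, provided nuclear GINS is normal as well as licensing. Delayed chromosomes that keep GINS point to activation, in which case you should confirm that they also carry CDC-45.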